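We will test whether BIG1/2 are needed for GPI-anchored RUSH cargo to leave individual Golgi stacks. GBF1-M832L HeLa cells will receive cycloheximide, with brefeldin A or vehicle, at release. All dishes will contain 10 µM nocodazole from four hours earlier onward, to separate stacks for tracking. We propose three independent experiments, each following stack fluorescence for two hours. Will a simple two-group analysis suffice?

Review: Brefeldin A ordinarily raises fears of Golgi collapse, but the GBF1 mutation prevents that.

Inhibiting one pathway and measuring total departure can also underrate the pathway, provided that another remains open. After BIG1/2 inhibition, apparently unsorted tubules normally keep draining the Golgi and disguise much of the defect. Those tubules depend on microtubules, however, and your tracking protocol removes microtubules from every dish. Stack fluorescence will therefore show the defect plainly.

The two-group analysis is sound for export from these separated stacks. Average stacks within cells and cells within experiments, and treat the three experiments as your replicates. Fit the vehicle curves from their peak. Inhibited cells should show no decline to fit, so compare the groups by the fraction retained at two hours.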